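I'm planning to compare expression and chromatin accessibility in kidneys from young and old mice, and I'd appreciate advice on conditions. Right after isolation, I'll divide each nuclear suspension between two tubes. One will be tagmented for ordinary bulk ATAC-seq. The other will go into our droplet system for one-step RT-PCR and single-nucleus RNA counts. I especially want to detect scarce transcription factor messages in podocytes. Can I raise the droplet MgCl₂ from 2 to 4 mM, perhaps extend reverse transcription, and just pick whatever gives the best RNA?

Yes, choose your droplet conditions on the RNA.

The changes you propose carry a cost when nuclei are tagmented first and then go through RT-PCR in droplets that produce both libraries. In that design, more magnesium or longer reverse transcription lifts RNA yield and lowers the fraction of ATAC reads in peaks, so I would add decoy DNA and a blocked oligonucleotide against the Tn5 adapter. You are dividing the suspension before tagmentation. Your droplet nuclei never meet Tn5, and your ATAC material never meets the droplet mix, so you can leave both additives out.

Here is how I would proceed.

1. Isolate nuclei from one spare kidney, keeping them cold and using RNase inhibitor. A single preparation keeps differences in tissue handling out of the comparison.
2. Run 2, 3 and 4 mM MgCl₂ in duplicate at your usual incubation time. Calculate these as final droplet concentrations, counting any magnesium in the enzyme buffer, and hold nuclear loading constant.
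3. Downsample the libraries to the same reads per nucleus, so that deeper sequencing cannot pass for better chemistry.
4. Compare median UMIs and genes per nucleus within cell types. Podocytes may be too scarce for a stable estimate in a pilot, so lean on the abundant tubule populations and confirm that podocyte markers remain detectable.
5. At the best concentration, compare your usual reverse transcription time with a longer one. Accept the longer time if its gain exceeds the difference between duplicates.
6. Make your normal checks of cDNA size, ambient RNA and cluster separation.
7. Process the bulk ATAC tubes by your standard protocol and assess them separately. Their quality has no bearing on the droplet magnesium.

Then fix the condition that gives the best RNA and use it for every animal, with young and old samples balanced across runs.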